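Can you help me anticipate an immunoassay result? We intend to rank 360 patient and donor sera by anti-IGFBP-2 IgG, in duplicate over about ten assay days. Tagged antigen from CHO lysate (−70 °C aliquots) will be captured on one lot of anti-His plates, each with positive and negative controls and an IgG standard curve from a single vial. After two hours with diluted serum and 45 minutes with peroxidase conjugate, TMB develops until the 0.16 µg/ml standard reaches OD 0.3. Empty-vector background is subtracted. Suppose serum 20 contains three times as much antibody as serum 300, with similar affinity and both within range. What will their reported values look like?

My first thought is that sera 20 and 300 will probably be run on different days, so I need to know whether drift could rival a threefold difference. Temperature, conjugate activity and development time affect the standards and samples together. Stopping at a fixed standard OD and reading from each plate's own curve should remove most of that variation.

The curve wouldn't correct for loss of antigen, and a deteriorating standard would inflate later values. But frozen antigen aliquots and one plate lot should keep capture steady, and properly stored IgG is stable over such a run. Either would have to change about threefold to erase the difference, which is unlikely and would be obvious in the positive control.

I also wonder about antibodies binding CHO proteins or the capture antibody. Those should appear in each serum's empty-vector wells and be subtracted, leaving much uncertainty only if background dwarfs the specific signal.

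I therefore expect serum 20 to be reported at about three times serum 300, in IgG-equivalent units, and to rank above it whichever days they are run. As a rough estimate, ordinary assay variation could put the ratio between 2.3 and 4. The raw ODs may differ by less than threefold because the curve need not be linear.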